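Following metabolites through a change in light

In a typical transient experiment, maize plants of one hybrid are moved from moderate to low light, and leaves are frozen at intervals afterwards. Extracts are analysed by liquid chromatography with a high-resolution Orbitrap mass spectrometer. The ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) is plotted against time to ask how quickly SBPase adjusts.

Accurate mass cannot establish that a molecule takes part in photosynthesis. In maize, most apparent SBP may be an inactive pool or an indistinguishable compound, and standards reveal neither. Using one hybrid does not remove the difficulty, because even a constant background raises the ratio and flattens its fold changes.

Determine the participating fraction in parallel leaves at each light level. Feed humidified air containing ambient-level ¹³CO₂, freeze-clamp unshaded samples over an hour, and correct all isotopologues for natural abundance. If SBP labels as fully as S7P and other intermediates, its total is usable. Otherwise, calculate f ≈ 1 − m₀ for both compounds, where m₀ is the proportion still unlabelled at the plateau. Report (SBP × f_SBP)/(S7P × f_S7P) beside the raw ratio.

This estimate presumes that the active pool is wholly replaced while the rest takes up no label. Its dependence on conditions is untested, so steady-state fractions cannot simply be applied throughout the transient. Treat the intervening ratios as unvalidated, and base claims about timing on patterns that persist when SBP is excluded.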